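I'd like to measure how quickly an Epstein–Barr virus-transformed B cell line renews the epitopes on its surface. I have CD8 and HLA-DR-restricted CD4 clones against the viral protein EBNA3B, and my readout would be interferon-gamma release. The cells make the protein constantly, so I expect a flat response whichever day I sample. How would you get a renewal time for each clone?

Erase the existing display, because a steady signal hides turnover. In these lines, cold acid removes T cell-detectable epitopes from both MHC classes, and the cells survive to present again. Class II therefore cannot be your unaffected control.

Give washed cells 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Neutralise with excess medium, wash and reculture. Fix samples immediately and over several days. For your particular epitopes, confirm survival, loss of recognition and its return. Then time each clone's recovery against unstripped cells, keeping responses below saturation.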